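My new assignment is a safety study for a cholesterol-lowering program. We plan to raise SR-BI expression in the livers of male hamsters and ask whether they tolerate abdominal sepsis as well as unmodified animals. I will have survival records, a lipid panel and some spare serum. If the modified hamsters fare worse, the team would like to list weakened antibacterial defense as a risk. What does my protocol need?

Above all, I need to divide both modified and control hamsters into steroid and vehicle groups, then read each treatment effect against the matching vehicle group. Otherwise, steroids that made controls sicker could look like a cure, simply by bringing the curves together.

My reason comes from male mice of one line. There, extra liver SR-BI strips the adrenals of nearly all stored lipid and dampens the corticosterone response in early sepsis, though the glands scarcely express it. That doesn't establish the same effect in hamsters, but it does mean I could be about to label a hormone problem an immune defect.

I'll compare serum glucocorticoids between groups 24 hours into sepsis, at one clock time, including cortisol because hamsters make it too. Clearly lower levels would flag possible adrenal involvement. The HDL value on my lipid panel can't stand in for that.

Glucocorticoid plus mineralocorticoid helps the overexpressing mice, so it is worth trying here. I'll request a small four-group pilot before we word the risk statement.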